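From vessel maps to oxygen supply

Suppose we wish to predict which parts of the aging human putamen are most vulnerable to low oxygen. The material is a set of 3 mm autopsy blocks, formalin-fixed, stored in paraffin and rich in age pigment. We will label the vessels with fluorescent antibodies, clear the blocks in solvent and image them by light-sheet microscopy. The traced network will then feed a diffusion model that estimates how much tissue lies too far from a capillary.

The model treats every missed capillary as missing supply, so faint labeling inflates the predicted hypoxic volume. Pigment causes the opposite error when it is traced as vessel.

Copper sulfate reduces this autofluorescence, and on thin sections it commonly follows the antibodies. In thick archival human blocks prepared for solvent clearing, that sequence suppresses the specific signal. Copper given before labeling largely removes the background and preserves the signal through clearing.

After dewaxing, preclearing, rehydrating, bleaching and washing, therefore, shake the blocks at 50 rpm in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness at room temperature. Wash in PBS for one hour twice, then overnight, before proceeding to staining.

Because results differ between laboratories, first give matched spare pieces copper before labeling, after labeling or not at all. Image their surfaces and centers at identical settings. Expect the pretreated piece to show capillaries most clearly, and if it does, build every network for the model from pretreated blocks.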